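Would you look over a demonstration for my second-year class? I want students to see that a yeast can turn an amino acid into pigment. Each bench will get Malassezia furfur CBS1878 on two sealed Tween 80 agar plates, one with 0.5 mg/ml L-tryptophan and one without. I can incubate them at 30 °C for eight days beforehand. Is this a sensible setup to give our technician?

Yes, it is. Your only strain is CBS1878, which browns strongly on Tween 80 agar with tryptophan.

This agar becomes a problem when people use it to compare isolates. CBS14141, for example, appears weak on it at up to 0.5 mg/ml tryptophan, even though it browns dose-dependently on peptone-free modified Dixon or minimal agar. A dark CBS1878 plate then gives false reassurance about its pale neighbours, which should stay unclassified until tried on one of those media. Your students will have no other isolates to judge, so that issue doesn't arise.

Ask the technician to prepare your usual agar, with 30 ml Tween 80 per litre, and to supplement half with 0.5 mg/ml L-tryptophan. Inoculate both sets equally, incubate at 30 °C, and look in on day 4. On day 8, have students compare the colonies and surrounding agar across each pair. The unsupplemented plate lets them see that the browning depends on tryptophan. Keep the medium you have and book the class.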